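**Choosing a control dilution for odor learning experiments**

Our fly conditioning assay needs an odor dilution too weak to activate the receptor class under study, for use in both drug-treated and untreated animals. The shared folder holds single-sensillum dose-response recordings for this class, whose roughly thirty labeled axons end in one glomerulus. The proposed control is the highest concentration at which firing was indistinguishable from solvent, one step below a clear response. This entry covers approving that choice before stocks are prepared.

The proposed control lies just below clear spiking in a class with thirty converging axons. Each cell could be adding a spike that is buried in spontaneous activity, while their sum still reaches the brain. Averaging a few electrode recordings can miss this, whereas terminal imaging pools all thirty axons on every presentation in every fly.

1. Estimate a plausible rate increase, Δr, from the dose-response curve and the confidence interval at the proposed dilution. The electrode null supplies only an upper bound.
2. Measure σ, the standard deviation of firing rate across trials, because this is the noise hiding the response. For Poisson firing at baseline rate r in a window T, use √(r/T).
3. Calculate d′ = Δr√N/σ for N axons. Thirty give up to about five times one cell's detectability, so a small terminal signal is plausible. Sparse labeling, correlated firing or poor optics can remove that gain.
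4. Image solvent, the candidate and dilutions on either side, matching the assay's odor delivery. Nominal dilutions differ between systems, and the imaging advantage rests on one odor-receptor pair, so no standard correction exists.
5. Take ΔF/F from the labeled terminals as a single region and average repeats within each fly. This captures the benefit of pooling.
6. Reject the candidate if its signal exceeds solvent and grows with concentration. Move lower and retest, checking postsynaptic neurons where possible, because imaging also has a detection limit.
7. Repeat both imaging and spike dose-response curves under the drug. GABA receptor drugs, for example, can shift terminal calcium, so neither a changed nor an unchanged image settles receptor sensitivity. If the curves disagree, consider presynaptic inhibition, synapse number and terminal calcium regulation.

Approve a dilution comfortably below the weakest response found by either measurement. Otherwise, the control flies may be receiving the very input that they are meant to lack.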